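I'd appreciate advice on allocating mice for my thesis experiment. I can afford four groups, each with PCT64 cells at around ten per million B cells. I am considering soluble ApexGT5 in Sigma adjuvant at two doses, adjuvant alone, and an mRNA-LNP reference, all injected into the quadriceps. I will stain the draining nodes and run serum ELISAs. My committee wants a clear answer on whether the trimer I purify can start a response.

Spend your groups on two routes instead of two doses. In these mice, a dose of ApexGT5 in Sigma adjuvant that primes intraperitoneally gives almost nothing from muscle. Loss of the intact apex in muscle and too few antigen encounters in the nodes are both untested explanations, but the remedy does not depend on either. Your all-quadriceps plan could come back negative with perfectly good trimer.

Use intraperitoneal protein as the deciding group, intramuscular protein from the same batch and at the same dose as a route control, and one adjuvant-only group per route. The mRNA comparison can wait.

For each intraperitoneal injection, combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant, mix for a minimum of 25 minutes, and give it all. Harvest spleens as well as nodes around day 13. If the intraperitoneal group has splenic donor germinal center cells and epitope-specific IgG clearly above its control, tell your committee that the trimer primes, even if the quadriceps group is blank.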